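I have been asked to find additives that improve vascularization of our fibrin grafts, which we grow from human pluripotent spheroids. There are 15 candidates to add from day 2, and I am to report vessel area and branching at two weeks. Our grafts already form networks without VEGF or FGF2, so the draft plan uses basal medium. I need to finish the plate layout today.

I could wrongly recommend an additive that behaves quite differently alongside growth factors. In one human line in fibrin, controls look similar either way, yet 8Br-cAMP produces endothelial sheets only with supplements, and DAPT goes from thinning and shortening vessels to preventing them. Our healthy controls therefore settle nothing about additives.

I need to score sheets and rounded cells separately, since vessel measurements can miss them. I will lay out all 15 with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, comparing each with its own medium's vehicle.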